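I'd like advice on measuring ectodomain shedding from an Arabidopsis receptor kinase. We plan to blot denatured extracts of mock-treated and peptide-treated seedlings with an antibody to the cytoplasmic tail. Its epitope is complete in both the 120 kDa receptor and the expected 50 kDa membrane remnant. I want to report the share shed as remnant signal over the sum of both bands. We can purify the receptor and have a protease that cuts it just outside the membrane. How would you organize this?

Begin by finding out whether receptor and remnant give equal signal per molecule, because your formula depends on it. A shared epitope is no guarantee. In digests of purified junctophilin-2, some antibodies give faint bands for forms that carry the epitope and are obvious by protein stain. I can't predict whether your receptor will do this, but it could move your estimate either way on a blot that looks perfect. Loading controls and short exposures would not help.

1. Digest purified receptor with tenfold steps of protease, and choose a reaction containing plenty of both forms.

2. Identify the bands by mass spectrometry, supported by antibodies to the ends and middle. Make sure the product closely corresponds to the remnant expected in seedlings.

3. Run a few dilutions of that digest in duplicate. Stain one set with Coomassie, and blot the other exactly as you will the extracts.

4. Divide each stain intensity by the mass calculated from that form's sequence. This gives approximate relative moles. Compare the remnant-to-receptor ratio with the blot's. If they agree, keep your original formula.

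5. If they differ, try calibrating. For each form, calculate f = blot signal/relative moles. Divide each seedling band by its own f, then take corrected remnant over the corrected sum. See whether the same factors give the right answer for a fresh digest before relying on them. If the remnant barely registers, try a different tail antibody.

6. Add some digest to already denatured seedling extract and confirm that the remnant shows up there. Without that control, an empty position in the mock lane is no evidence that shedding is absent.

Report a share shed if step 4 or step 5 succeeds. Otherwise, compare remnant with remnant and receptor with receptor between treatments, and present those two fold changes as your result.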